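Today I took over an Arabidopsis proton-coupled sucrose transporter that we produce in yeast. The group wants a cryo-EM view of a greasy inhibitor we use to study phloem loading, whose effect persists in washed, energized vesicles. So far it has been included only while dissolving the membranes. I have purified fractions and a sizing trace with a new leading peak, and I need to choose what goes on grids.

What tells me the inhibitor is still there? Nothing does yet, because behavior in energized vesicles may not carry through detergent and drug-free columns. The leading peak could be a captured yeast assembly, so I cannot read it as binding or as an oligomer.

The useful move is to load the protein now that it is pure. A gradient can accelerate binding without being essential. I will give half the sample a molar excess of inhibitor, beginning with 100 µM for two hours on ice, and leave half alone.

Meanwhile, I will repeat the extraction without inhibitor and examine the leading peak for color, additional bands and yeast proteins by mass spectrometry. If the drug recruits a uniform passenger that helps alignment, I will keep both additions, then check colocalization, co-immunoprecipitation and agreement with partner-free structures.

This reasoning comes from a monoamine transporter, and reports from other labs disagree. I will therefore freeze both halves, compare pockets and conformations, and leave my model empty until density says otherwise.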